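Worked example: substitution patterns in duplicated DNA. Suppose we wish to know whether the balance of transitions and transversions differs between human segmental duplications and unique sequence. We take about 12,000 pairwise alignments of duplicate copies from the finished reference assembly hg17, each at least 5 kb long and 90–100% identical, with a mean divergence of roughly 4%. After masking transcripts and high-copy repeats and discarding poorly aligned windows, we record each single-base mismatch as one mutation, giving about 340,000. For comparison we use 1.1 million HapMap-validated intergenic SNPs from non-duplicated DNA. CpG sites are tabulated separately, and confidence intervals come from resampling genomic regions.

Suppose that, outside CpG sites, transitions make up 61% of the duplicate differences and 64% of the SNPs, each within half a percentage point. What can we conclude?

The three-point gap exceeds the sampling uncertainty, so the question is whether the different ways of collecting the two datasets could have produced it.

One asymmetry is that the SNPs were validated, whereas any error in the reference counts as a difference between copies. Random errors would be only about one-third transitions, so they would need to make up roughly a tenth of the mismatches to pull 64% down to 61%. Finished sequence has about one error per 10,000 bases or fewer. Two copies therefore contribute at most about 0.02% divergence against the observed 4%, or one mismatch in 200. That shifts the transition share by roughly 0.15 points, which is far too little.

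A second concern is repeated substitution. Duplicates are much older than SNPs, and two transitions at one site erase each other, lowering the apparent transition share. A rough two-parameter calculation at 4% divergence turns a true 64% into about 63.5%. The more diverged pairs and variation in rate among sites could raise the loss to around one point, but the fastest sites, CpGs, are already set aside. This trims the gap without plausibly closing it.

Finally, mismatches between copies have passed through fixation and gene conversion, while HapMap SNPs are mostly common, assayable variants. Selection should distinguish little between transitions and transversions outside transcripts, but biased conversion and regional base composition could contribute to the contrast. This mainly limits what can be said about its cause.

The supported conclusion is that non-CpG differences between duplicates are modestly richer in transversions than SNPs in unique DNA, with transition-to-transversion ratios of about 1.56 and 1.78. Transitions predominate in both. Reference errors are negligible, and correcting for multiple hits should leave a gap of roughly two to two and a half points. The comparison does not establish whether mutation itself or subsequent repair and conversion is responsible.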